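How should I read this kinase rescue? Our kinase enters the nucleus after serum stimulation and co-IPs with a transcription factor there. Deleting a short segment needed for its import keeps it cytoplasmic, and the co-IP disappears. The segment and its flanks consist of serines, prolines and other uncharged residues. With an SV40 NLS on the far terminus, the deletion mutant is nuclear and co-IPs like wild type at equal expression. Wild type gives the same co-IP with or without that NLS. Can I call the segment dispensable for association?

A co-IP band appears when proteins can reach each other and stay bound, so restoring location tests whether a mutant can still associate. That test becomes ambiguous when the deleted motif is basic, because an added basic NLS might replace it in binding. One would then mutate the native core's third position instead.

Your segment has no basic residues, so the SV40 signal supplies nothing resembling what you removed. Read the rescue normally, and report that the segment is dispensable for association in this assay once the kinase is nuclear.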